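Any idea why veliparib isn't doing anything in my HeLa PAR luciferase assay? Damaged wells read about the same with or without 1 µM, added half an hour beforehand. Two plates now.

My first suspicion is that your damaged wells aren't showing a PAR-dependent signal, since 1 µM veliparib for 30 minutes should strongly inhibit PAR synthesis. The key comparison is whether they read clearly above undamaged wells.

If they don't, you're probably measuring background from the luciferase halves associating, which veliparib won't remove. If you're using peroxide with a WWE split-luciferase sensor, doses above roughly 50 µM can suppress the light and hide the response. The limit may differ in HeLa, so titrate from about 3 to 200 µM and pick a dose where signal is still rising. To check timing, add substrate first, take a baseline, then add fresh damaging agent and read every two minutes. If basal light is already high, try five- to tenfold less reporter DNA or a lower-expressing population.

If damage does raise the signal, check that veliparib stays present throughout. It's reversible, so changing to damage medium or substrate without it lets PARP recover. Next, suspect the stock or dilution, and try a fresh aliquot alongside 1 µM olaparib.

One plate should settle this. Run undamaged, damaged, and damaged plus PARG inhibitor (1 µM PDD00017273), each with DMSO, 1 and 10 µM veliparib, or olaparib. If only olaparib works, replace the veliparib. If neither works, blot for PAR, with PARP and PARG inhibitors in the lysis buffer. A damage-induced smear that disappears with veliparib puts the problem in the reporter readout, while no smear even in cells given PARG inhibitor points to the damage treatment or timing.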